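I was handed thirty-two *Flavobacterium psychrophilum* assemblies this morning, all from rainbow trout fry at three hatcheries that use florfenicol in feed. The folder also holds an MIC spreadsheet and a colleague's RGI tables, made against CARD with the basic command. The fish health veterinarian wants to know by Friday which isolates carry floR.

I could search the tables for floR, but what would a blank mean? It would mean only that nothing passed CARD's bitscore cutoff. In this species, a complete floR about 99% identical to the reference can fall short, be classed as Loose and go unprinted. If these hatcheries share such a variant, I could miss every carrier.

I'll therefore redo all thirty-two with `--include_loose`. My first filter for homolog hits will be 80% identity or better and 80–120% of reference length, with most of the reference aligned. Strict hits must meet it too. Those numbers are provisional, so I'll see where the sorted identities separate and examine anything in between.

I also want ResFinder results for every genome, inexact matches included. An intact gene found by both counts as present, and I'll align disputed ones directly.

Then I'll open the MICs. Resistance without floR sends me to the annotation and accessory genes, with candidates listed separately. Carriage doesn't guarantee resistance either. Friday's negatives will read "not detected", with versions and thresholds attached.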